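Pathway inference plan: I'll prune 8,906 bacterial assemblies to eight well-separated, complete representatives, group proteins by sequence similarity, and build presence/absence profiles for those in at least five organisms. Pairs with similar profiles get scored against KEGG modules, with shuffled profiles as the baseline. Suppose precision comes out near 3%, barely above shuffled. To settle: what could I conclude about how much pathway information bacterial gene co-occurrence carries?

Your result depends on how many distinct patterns the profiles can take. With eight genomes and presence required in at least five, there are only 93: 56 with five presences, 28 with six, eight with seven and one with all eight. Roughly a thousand or more protein families could be sharing those patterns, so many unrelated proteins must match exactly. The universal ones all collapse into a single profile, whatever their pathway.

The filter also removes much of the useful signal. Co-occurrence is informative when genes are repeatedly gained or lost together, yet each retained family has at most three absences, and patchily distributed pathways are excluded. Choosing complete, well-separated genomes reduces false absences and redundancy, but cannot restore that resolution. Shuffled profiles draw on the same tiny set of patterns, so a small margin over them is unsurprising even if the underlying association is strong.

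You might wonder whether sequenced bacteria are simply too small a sample of bacterial life. That would matter if accuracy were still limited after using the available diversity, but you would be using under 0.1% of your assemblies. The shortage here comes from the pruning.

You could conclude only that this eight-genome, filtered design recovers little KEGG module structure. The 3% would not show that bacterial co-occurrence carries little pathway information. Dereplicate to several hundred or more diverse genomes, retain families of intermediate prevalence, and account for shared ancestry. Then plot precision at matched recall against genome number to see whether it levels off.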